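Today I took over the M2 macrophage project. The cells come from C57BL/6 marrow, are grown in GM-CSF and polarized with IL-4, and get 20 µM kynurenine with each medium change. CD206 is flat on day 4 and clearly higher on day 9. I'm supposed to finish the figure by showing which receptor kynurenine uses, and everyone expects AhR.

Nine days makes me suspect quinolinate, which these cells can make from kynurenine. An AhR antagonist alone wouldn't tell me which molecule acts.

I need six conditions: vehicle, kynurenine and equimolar quinolinate, each with and without UPF648 to stop kynurenine 3-monooxygenase. I'll stain on days 6 and 9 and confirm reduced quinolinate formation by mass spectrometry.

If only quinolinate still raises CD206 under inhibition, I'll pursue NMDA receptor/Foxo1/PPARγ signaling, which remains a proposal until tested here. If kynurenine works despite a confirmed block, direct signaling or another branch moves ahead.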